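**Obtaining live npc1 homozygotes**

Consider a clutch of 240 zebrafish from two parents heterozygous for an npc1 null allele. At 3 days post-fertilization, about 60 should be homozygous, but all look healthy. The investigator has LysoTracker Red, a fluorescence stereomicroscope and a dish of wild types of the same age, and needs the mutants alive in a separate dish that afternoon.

The mutants are recognized by how long they keep the dye. Inspection straight after staining is unreliable, because their small lead in brightness is easily lost among three times as many siblings.

Stain both dishes in 1 µM LysoTracker Red for one hour in darkness, and rinse three times. **Then hold the larvae in dye-free egg water for two hours**, dark at 28.5°C. During this interval the olfactory placodes of siblings fade, whereas those of mutants stay bright, probably because their lysosomal compartment is enlarged. Extra rinses cannot substitute for the wait.

Anesthetize small groups in 0.16 mg/ml tricaine and inspect the paired placodes in front of the eyes. If the wild types still glow, change the water and wait longer. Otherwise, transfer the strongly fluorescent larvae to fresh water. A count far above 60 suggests incomplete washout.

Nearly all selected larvae should be homozygous, although the evidence covers only one allele and the fraction missed is unknown. Genotype both bright and dim larvae on first use.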